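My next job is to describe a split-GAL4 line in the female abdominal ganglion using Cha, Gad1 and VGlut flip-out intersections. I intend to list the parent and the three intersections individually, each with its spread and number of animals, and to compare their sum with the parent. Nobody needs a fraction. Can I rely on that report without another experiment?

Yes. Each entry says how many neurons a genotype labels, and that holds whether or not the intersections sit inside the parent. It holds even for the female abdominal line in which they come to about double the parent count. Dividing or subtracting would bring in the assumption of nesting, and I am doing neither.

The sum is also a serviceable way to expose a mismatch, provided I include all three intersections. Gad1 by itself can look entirely ordinary. If the total clearly overshoots, I can say so without knowing the cause. If it fits, I can say that the numbers fit, but I can't promote that to "these are the parent's cells", because counts carry no cell identities.

Extra bench work would become necessary if someone wanted a proportion. I would then stain the parent for GABA and divide its double-positive cells by all its reporter cells. Since nobody does, I'll submit the four counts and the comparison as planned.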